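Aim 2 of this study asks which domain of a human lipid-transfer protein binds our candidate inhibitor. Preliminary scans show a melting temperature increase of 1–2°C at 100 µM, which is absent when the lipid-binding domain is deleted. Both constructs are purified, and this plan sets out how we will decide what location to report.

We will run 100 µM CHAPS alongside the inhibitor on every construct and require independent evidence of saturation before assigning a site. Deletion alone is insufficient because a detergent can also produce small, domain-dependent shifts. Replicate shifts will be calculated against matched vehicle, and matching inhibitor and detergent patterns will be considered inconclusive. Because detergents can raise or lower melting temperatures and outside findings are mixed, we will measure the direction and size ourselves. Assignment will require a surface plasmon resonance plateau, plausible stoichiometry, and agreement with the deletion result.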